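Calling something a control doesn't stop it from acting, and whatever it does moves my zero. That links both things I read today.

In splicing reporters, short sequences are judged against a supposedly neutral insert. If that insert hides a regulatory motif, it already suppresses a splice site, so a candidate that does nothing appears to be an enhancer.

In maze experiments that use light to drive neurons, illumination during the delay and test can erase even control mice's preference for a new arm, probably by distracting them. Earlier illumination leaves it intact, so passing under one condition guarantees little.

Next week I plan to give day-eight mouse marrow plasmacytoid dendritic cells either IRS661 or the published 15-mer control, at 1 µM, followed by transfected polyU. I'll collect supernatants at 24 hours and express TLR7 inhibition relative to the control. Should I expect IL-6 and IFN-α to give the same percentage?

My zero also rests on an added ingredient. Like the insert, the 15-mer is trusted because it's published. Like the light, it could be innocent in one test and active in another.

Neither analogy gives me the direction. That comes from a single laboratory, without a mechanism: at this dose the oligo induces both cytokines on its own and pushes up polyU-driven IL-6, but barely alters agonist-driven IFN-α. So I expect an inflated IL-6 percentage, which I might mistake for selective inhibition.

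I'll switch to a 1 µM scramble with IRS661's length, bases and phosphorothioate backbone. Vehicle, scramble and antagonist will each get medium, transfection reagent alone and complexed polyU. For both cytokines, I'll require no induction without agonist and a stimulated scramble-to-vehicle ratio near one.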